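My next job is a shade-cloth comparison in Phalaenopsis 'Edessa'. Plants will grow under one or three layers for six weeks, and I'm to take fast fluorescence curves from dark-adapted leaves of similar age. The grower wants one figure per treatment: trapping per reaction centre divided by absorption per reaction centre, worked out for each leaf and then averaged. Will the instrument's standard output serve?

Shade treatments can be awkward when the fluxes per reaction centre are themselves being compared. Low-light 'Edessa' has higher estimated connectivity, meaning excitation sharing between photosystem II units. Scaling each curve's fluxes by its connectivity factor, 1 + C, can then overturn a difference or take away its significance, which calls for testing with and without the factor.

Here, though, I'm dividing one flux by another within a leaf's own curve. Whatever multiplies trapping also multiplies absorption, so it drops out before I average anything. What remains is TR0/ABS, the familiar maximum quantum yield: Fv/Fm = (Fm − F0)/Fm, with F0 and Fm the minimum and maximum fluorescence. The curvature constant C appears nowhere in it.

My effort belongs in thorough dark adaptation and a pulse strong enough to reach Fm under both treatments. After that I need only one value per plant, the treatment means with their uncertainty, and the usual test. I'll use Fv/Fm just as the instrument reports it.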